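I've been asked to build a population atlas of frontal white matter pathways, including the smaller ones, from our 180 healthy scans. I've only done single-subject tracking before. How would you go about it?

I'd track each person in native space, warp the bundles to a study template and average them into probability maps. Develop the protocol on 10 to 15 scans, then freeze it.

- Preprocess identically, with denoising and motion, eddy current and distortion correction.
- Estimate fibre orientations by constrained spherical deconvolution, using group-averaged response functions.
- Build an orientation-based template from 30 to 40 representative subjects with MRtrix population_template, then register everyone to it.
- Run probabilistic, anatomically constrained tracking, starting at 10 million streamlines each.
- Define bundles with written inclusion and exclusion rules. Seed small pathways directly, since whole-brain tracking undersamples them.
- Check anterior cingulate routes to the insula and ventrolateral prefrontal cortex, which dominant front-to-back bundles often divert. If they are scarce, divide each direction's amplitude in that deep white matter crossing by its standard deviation across aligned subjects, then retrack. This favours weak but consistent orientations. It is untested with multi-tissue deconvolution, so confirm that gains concentrate in those targets and report both versions.
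- Binarise each warped bundle before averaging, so that everyone counts equally. Release unthresholded maps, including MNI versions, and display them at about 25 to 50 percent.

TractSeg is quicker for major bundles but omits many small ones. For short U-fibres without agreed definitions, streamline clustering across subjects works better than hand-drawn regions.

Inspect every bundle in snapshots, especially near the distortion-prone orbitofrontal cortex. Report each tract's detection rate and compare atlases built from two halves of the sample. Small tracts overlap poorly even when real, so avoid strict thresholds, and check them against dissection or tracer literature, because false pathways can be reproducible too.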